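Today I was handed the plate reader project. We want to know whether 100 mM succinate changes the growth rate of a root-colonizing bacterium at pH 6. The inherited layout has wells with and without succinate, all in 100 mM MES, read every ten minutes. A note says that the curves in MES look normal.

That note only tells me about MES alone. Combined with succinate, a tolerated buffer could amplify the response or flip its direction, and I would blame succinate.

I need wells with and without succinate at 0, 10, 50 and 100 mM MES, at equal starting pH and with no salt top-up. I will compare treated-to-control rate ratios across levels, checking final pH because drift could also move them. I will keep the lowest level that holds pH if its neighbors agree. My concern rests on limited evidence with phosphate, so MES needs this direct check.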